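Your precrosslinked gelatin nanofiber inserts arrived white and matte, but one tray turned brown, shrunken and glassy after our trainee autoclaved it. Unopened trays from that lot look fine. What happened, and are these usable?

The autoclave almost certainly ruined that tray, so please discard those inserts. The unopened trays should be fine to use, provided they have been stored as directed and are within date. Nothing you describe suggests a faulty lot.

Crosslinking keeps gelatin from dissolving in medium at 37 °C, but it does not protect it from steam at 121 °C. Hot moisture softens the fibers and breaks down some of the protein, so the mesh contracts, fuses and dries into a solid film. The original white, matte appearance comes from light scattering off the fibers and pores, so a glassy finish means that structure has gone. The browning is consistent with heat-driven reactions of the protein and its crosslinks. Soaking will not restore the fibers, and even inserts from that tray that look better may have altered porosity and stiffness.

For the remaining trays, check the label first. If they are supplied sterile, simply open them in the biosafety cabinet, with no further treatment. If not, immerse the inserts in 70% ethanol for 30 minutes, rinse three times in sterile PBS for five minutes each, and equilibrate in medium for at least an hour before seeding. Keep them wet from then on, as drying can collapse the pores. Ethanol disinfects rather than sterilizes, which is usually adequate for routine culture. UV exposure for 20 to 30 minutes per side is an alternative if the holders do not tolerate ethanol, although it misses shaded surfaces. If you need validated sterility, ask us about compatibility before arranging irradiation or gas treatment.

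For reassurance before an important experiment, leave one prepared insert in antibiotic-free medium at 37 °C for two or three days. It should stay intact and the medium should remain clear. Some swelling and translucency when wet are normal. If an unheated insert tears or dissolves, send us the lot number and a photograph. A "Do not autoclave" label on the storage box should prevent a repeat.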